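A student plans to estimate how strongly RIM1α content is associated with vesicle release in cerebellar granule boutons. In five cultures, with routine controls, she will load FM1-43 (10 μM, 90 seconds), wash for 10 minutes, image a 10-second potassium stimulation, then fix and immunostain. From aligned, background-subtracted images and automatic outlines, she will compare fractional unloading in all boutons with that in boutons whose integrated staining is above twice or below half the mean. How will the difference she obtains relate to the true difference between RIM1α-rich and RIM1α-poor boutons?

If her answer proved wrong despite clean controls, I would look first at the outlines and sorting. Integrated staining rises with bouton size, so she might be selecting large against small boutons, and a no-primary control would never reveal that. Could any antibody then appear linked to release?

Fractional unloading divides each bouton's dye loss by its own starting signal, so size and brightness largely cancel. The artefact needs something extra, such as uncorrected background weighing more heavily on small boutons. To turn a true 40% unloading into 30%, that background must supply a quarter of their starting fluorescence. After a ten-minute wash and background subtraction, I doubt so large a bias is typical, although a smaller one could matter for a marginal effect. Comparing size-matched boutons would expose it.

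I also expect staining noise and imperfect alignment to misclassify some boutons. That shrinks the contrast, though thresholds fourfold apart should make outright swaps rare.

I therefore expect her difference to have the right direction and be a reasonable, probably somewhat low, estimate of the true association. She should subtract poor from rich directly, because either group's gap from the all-bouton mean, which includes that group, captures only part of the difference.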